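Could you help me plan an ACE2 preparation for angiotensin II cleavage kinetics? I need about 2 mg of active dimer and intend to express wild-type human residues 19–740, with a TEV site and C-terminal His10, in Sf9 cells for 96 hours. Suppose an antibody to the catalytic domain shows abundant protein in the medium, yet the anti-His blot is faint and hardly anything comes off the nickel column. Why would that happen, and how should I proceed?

It happens because ACE2 removes its own tag. Your enzyme is a zinc carboxypeptidase, and during culture it trims the C-terminal histidines from this construct. Secretion is normal, but much of the harvested protein has nothing left for nickel or anti-His to recognize. Raising expression would leave that problem in place.

Since you are measuring kinetics, keep wild type and suppress its activity temporarily.

1. Add EDTA to 1 mM when you infect the cells.
2. Purify the harvest on an EDTA-resistant nickel resin, because ordinary resin loses its metal.
3. Maintain 100 µM EDTA in the purified stock.
4. Just before the experiment, dilute until the EDTA is 1 µM.
5. Incubate with 10 µM zinc chloride at room temperature for 30 minutes, then add substrate.

This preserves the tag and gives you active enzyme, but no more than about 1 mg/L. The pocket mutant T371W, grown without EDTA, provides about 10 mg/L and is the better choice for work that needs no catalysis. For your kinetics, use the EDTA route and treat 2 L as the minimum, growing more if you have room.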